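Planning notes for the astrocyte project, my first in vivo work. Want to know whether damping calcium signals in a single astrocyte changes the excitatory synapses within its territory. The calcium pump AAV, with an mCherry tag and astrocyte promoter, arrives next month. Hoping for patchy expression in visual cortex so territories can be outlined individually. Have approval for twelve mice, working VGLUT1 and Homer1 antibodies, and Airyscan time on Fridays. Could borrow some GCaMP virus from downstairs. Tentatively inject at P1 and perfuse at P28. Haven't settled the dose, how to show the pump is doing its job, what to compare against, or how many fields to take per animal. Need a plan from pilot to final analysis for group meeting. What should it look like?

I'll run a dose and validation pilot in four mice, then compare pump and control territories in the remaining eight. Two rounds plus analysis should take about four months.

- I'll first confirm that approval covers neonatal injections, GCaMP and acute slices, and order an mCherry-only control with matching capsid and promoter.
- For dose, I'll try roughly 10^8, 10^9 and 3 × 10^9 genomes per hemisphere in 0.5 µl at P1, spread across the pilot mice, reserving two hemispheres for control virus. At P28 I want isolated cells, no neuronal labeling and little GFAP increase.
- For function, I'll coinject GCaMP, provided it has an astrocyte promoter. In acute slices, I'll compare spontaneous and norepinephrine-evoked (10 µM) signals in pump-positive, negative and control cells. Spare slices get fixed for staining. If suppression is weak at sparse doses, I'll resolve that first, perhaps with a Cre-dependent pump and dilute Cre.
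- The main cohort gets pump in one hemisphere and control in the other, with sides randomized, using both sexes and at least two litters. If the pilot shows spread across the midline, I'll use four mice per virus.
- After perfusion at P28, I'll stain 40 µm sections for VGLUT1, Homer1 and mCherry, amplifying the tag to reveal fine processes. A membrane-targeted control would make outlines more comparable.
- I'll image six to eight territories per hemisphere in layer 2/3, each with adjacent unlabeled neuropil, taking short Airyscan stacks at fixed settings and depth because antibody penetration varies.

My primary outcome is the density of apposed VGLUT1 and Homer1 puncta, excluding somata and vessels, expressed as an inside-to-outside ratio. Puncta size and territory area are secondary. I'll analyze blind with fixed detection rules, average within hemispheres and compare viruses with a paired test, so n is eight mice.

For group meeting, I should flag that this can miss small effects, and that expression from P1 tests synapse development rather than adult maintenance.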